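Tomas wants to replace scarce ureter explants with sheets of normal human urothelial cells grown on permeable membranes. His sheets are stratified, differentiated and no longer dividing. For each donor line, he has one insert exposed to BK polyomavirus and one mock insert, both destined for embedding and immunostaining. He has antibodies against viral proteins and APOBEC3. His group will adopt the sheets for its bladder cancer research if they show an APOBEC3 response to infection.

**Question 1. When should he end the cultures, and why is the arrival of viral protein a poor cue?**

He should plan on roughly day 21 for both inserts. In quiescent urothelium, the host response trails viral expression considerably. Large T antigen and VP1 may be extensive on day 14 while APOBEC3 is confined to the odd spot where a cell is being squeezed out. Broad staining belongs to the cytopathic phase, with delayed interferon signalling the likely driver of APOBEC3A. Stopping in the first or second week could therefore make him reject a useful model. Shedding is no reason to hurry, because many infected cells are still present in week three. Any spare inserts can provide a day 14 comparison.

**Question 2. How should he examine the sheets?**

He first establishes that infection is advanced by finding inclusion-bearing or dissolving nuclei, and VP1-positive cells lifting out of a sheet that still holds together. He then co-stains APOBEC3 and a viral marker at several levels, since induction occurs in patches. He keeps three tallies against mock, for infected cells, marker-negative cells touching them and cells farther away. The neighbours supply most of the signal, so an analysis restricted to infected cells would understate it. Finally, he compares an APOBEC3A/B/G antibody with one specific for APOBEC3A. Reactivity with the former alone points towards APOBEC3B, although it is not proof.

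**Question 3. Suppose one line has VP1 but no extrusion or APOBEC3. Has the model failed?**

He cannot yet say. The date rests on sparse, qualitative evidence, and cell cultures from different donors can differ by weeks. Dose and strain may matter too. He should repeat with later fixation if mocks stay healthy, whereas a mostly destroyed sheet would require earlier fixation. Only late-stage foci plus a successful positive control make absence convincing. He would need to establish timing afresh for dividing cells, renal cells or RNA. Nor can his images show that DNA has mutated or that marker-negative cells are virus-free.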